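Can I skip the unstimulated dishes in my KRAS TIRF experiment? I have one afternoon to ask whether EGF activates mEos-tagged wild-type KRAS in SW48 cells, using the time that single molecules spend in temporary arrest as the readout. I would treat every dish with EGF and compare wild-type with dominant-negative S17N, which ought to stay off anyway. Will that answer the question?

Keep those dishes, as they may be your only low baseline. S17N does stay off, but in SW48 cells exposed to EGF it spends more time arrested than wild-type or even oncogenic KRAS. Your comparison could come out negative with the assay working perfectly. If the arrests come from S17N gripping SOS1, an activator that is often trapped itself, then the very property that makes it dominant negative also spoils it as a blank.

Other groups have had mixed results with this, so spend the afternoon seeing what your cells do. Include an active mutant such as G12V alongside wild-type and S17N, all at comparable expression. After 1 hour in serum-free medium, image roughly 20 cells of each before and 3.5 minutes after 10 nM EGF, and work out the fraction of time arrested.

If S17N sits well above starved, untreated wild-type, report the EGF response relative to that untreated wild-type, and lyse parallel dishes for a KRAS-GTP pull-down to confirm it.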